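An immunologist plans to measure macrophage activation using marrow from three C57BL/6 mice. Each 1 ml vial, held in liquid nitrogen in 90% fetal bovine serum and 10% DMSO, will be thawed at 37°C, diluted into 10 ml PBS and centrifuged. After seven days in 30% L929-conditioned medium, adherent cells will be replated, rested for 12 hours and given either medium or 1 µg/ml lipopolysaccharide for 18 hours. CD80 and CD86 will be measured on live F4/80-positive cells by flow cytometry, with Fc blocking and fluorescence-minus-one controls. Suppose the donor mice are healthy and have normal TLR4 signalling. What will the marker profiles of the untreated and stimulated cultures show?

M-CSF in L929-conditioned medium turns marrow progenitors into largely resting macrophages. Lipopolysaccharide then signals through TLR4, activating NF-κB and type I interferon responses that increase costimulatory molecules. A dose of 1 µg/ml for 18 hours is ample.

DMSO can dampen inflammatory signalling, so could carryover blunt the response? Dilution lowers it to about 0.9%, and centrifugation allows nearly all of that to be discarded. If roughly 100 µl remains and enters 10 ml of culture, the concentration is about 0.01%. That is far too little to matter, even before a week of culture and replating.

Untreated live F4/80-positive cells will therefore show low to moderate CD80 and CD86, often already above the fluorescence-minus-one boundaries. Stimulated cultures from all three mice will show a clear rightward shift in both markers, with higher median fluorescence and more double-positive cells. The size will vary somewhat between mice, with CD86 often showing the larger rise.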